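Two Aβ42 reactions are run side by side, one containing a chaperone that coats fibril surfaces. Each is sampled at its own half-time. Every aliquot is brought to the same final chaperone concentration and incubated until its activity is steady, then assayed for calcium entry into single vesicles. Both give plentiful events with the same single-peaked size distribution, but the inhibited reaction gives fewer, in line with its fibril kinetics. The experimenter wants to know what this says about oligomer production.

The chaperone concentration is identical in all assayed aliquots, which determines how the counts can be read.

When few vesicles respond, the background-corrected count is S = c·f·O. Here O is oligomer abundance, c is detection efficiency, and f is the fraction left active by the chaperone. Dividing the inhibited count by the control count gives

Sᵢ/S₀ = (fᵢ/f₀)(Oᵢ/O₀).

Trouble arises when only the inhibited sample meets the chaperone. Neutralisation can then shrink fᵢ and make a primary product look secondary. Here the same population has equilibrated with the same dose, so f cancels and Sᵢ/S₀ = Oᵢ/O₀.

Abundance follows dO/dt = k₁m^p + k₂m^q·M − k₃O, where m is free monomer, M is fibril mass, and p and q are reaction orders. The terms represent primary formation, secondary formation and loss. Sampling at each half-time matches m and M, while coating fibrils lowers k₂.

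The usual reading therefore holds. Divide the corrected counts, estimate uncertainty from replicate reactions, and attribute the decrease to reduced secondary production. This conclusion covers only oligomers that are active under the assay conditions.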